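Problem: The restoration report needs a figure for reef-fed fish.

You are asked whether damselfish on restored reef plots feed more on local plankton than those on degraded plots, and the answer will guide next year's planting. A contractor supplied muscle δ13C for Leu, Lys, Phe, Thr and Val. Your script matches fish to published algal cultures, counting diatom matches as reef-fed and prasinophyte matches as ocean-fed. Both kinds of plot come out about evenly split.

Likely cause: The panel lacks isoleucine (Ile). Cultured diatoms, dinoflagellates, prasinophytes and raphidophytes stay distinct if only Lys is omitted, but losing Ile makes diatoms and prasinophytes overlap. The script still labels every fish, so an even split does not show that restoration had no effect.

Check: The overlap is documented for just one library, so confirm it in yours. Run linear discriminant analysis on the cultures with and without Ile. Each time, subtract every sample's mean over that panel and drop one centred column. Compare cross-validated errors between diatoms and prasinophytes specifically.

Fix: If the pair merges, ask whether the contractor can recover Ile from the original runs or reanalyse the tissue. Then recentre fish and cultures over all six and classify again. Otherwise, pool the pair, withdraw the reef-fed figure and compare individual centred amino acids between plots.

Because the decision concerns feeding habitat, also consider training on consumers from known habitats, adding Phe and Lys δ15N to the carbon data. Algal matches alone indicate resemblance and do not measure diet proportions.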